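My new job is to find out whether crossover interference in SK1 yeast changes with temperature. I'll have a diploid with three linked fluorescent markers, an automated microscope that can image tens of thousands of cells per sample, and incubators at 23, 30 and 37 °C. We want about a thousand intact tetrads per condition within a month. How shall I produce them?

Double crossovers are rare enough that scoring effort would normally be the worry, but the automated microscope takes care of that.

I'm more struck that the series runs up to the margin of what the cells can do. It is tempting to choose a method in comfortable conditions and assume that any failure at the margin is pure biology, when the margin itself may move with the method. For me, the exposed point is 37 °C. Standard shaken acetate would give only a few percent asci there. I might then drop my most informative temperature, believing that meiosis can't proceed.

SK1's upper limit for sporulation is known to depend on how it is cultured, even though the explanation isn't known. On acetate plates, around nine tenths of cells sporulate at 37 °C. So I'll use plates, and at all three temperatures, to keep method from being confounded with heat.

I'll grow three colonies overnight at 30 °C in 5 mL YPD each, spin gently for two minutes and take up each pellet in 450 µL water. That gives one 150 µL spread per temperature. I'll allow ten days, as I have no assurance that less will do. Then I'll scrape a quarter of each lawn into 1 mL water, leave the asci undigested, and score within three days, using only four-spored asci whose markers segregate 2:2.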